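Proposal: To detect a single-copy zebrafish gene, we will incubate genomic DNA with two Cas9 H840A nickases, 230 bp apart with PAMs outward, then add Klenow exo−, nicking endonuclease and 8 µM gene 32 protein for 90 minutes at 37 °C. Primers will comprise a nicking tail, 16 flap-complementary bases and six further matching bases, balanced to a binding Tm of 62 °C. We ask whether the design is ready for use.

Review: The primers have been evaluated against the genome, but exponential growth depends on their binding each other's products. Those two templates can differ whenever a protein stands in the polymerase's path, because sequence underneath it may never be copied.

Each polymerase here runs toward the other Cas9, which it apparently cannot dislodge. The resulting strand would finish at that protospacer's inner border and contain only six of the 22 bases the second primer is meant to recognize. The stated 62 °C thus overestimates this pairing by tens of degrees, even before gene 32 protein lowers its stability. I would expect linear copying and little or no signal, which could easily be blamed on the guides.

Please redesign before running. The 3′ overhang outside the R-loop must have a nearest-neighbor Tm above 50 °C in its own right, a threshold known from practice. Retain the tails and flap segments, and spend no effort balancing the latter, as anything from 40 to 56 °C serves. Extend the six-base overhangs to about 15–25 bases, according to GC content, for roughly 30–40 target-binding bases in all. The revised proposal should list each overhang's Tm separately.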